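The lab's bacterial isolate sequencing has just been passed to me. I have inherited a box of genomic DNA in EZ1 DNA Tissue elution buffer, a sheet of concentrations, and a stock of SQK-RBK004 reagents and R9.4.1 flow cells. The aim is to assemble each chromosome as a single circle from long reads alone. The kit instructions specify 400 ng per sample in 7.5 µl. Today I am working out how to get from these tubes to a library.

Above all, I must limit each reaction to 2 µl of eluate. Beyond that, EZ1 buffer is said to inhibit rapid library preparation, so chasing 400 ng with a bigger volume could cost me reads however good the DNA is.

My sheet needs three new columns. Extract volume is the lesser of 2 µl and 400 divided by the concentration in ng/µl. Water is 7.5 µl minus that volume. Actual input is extract volume times concentration.

Many inputs may look low, and I should accept that. Anything near 125 ng or higher goes straight ahead, since that much can close a chromosome, and somewhat less may work too. Only samples far below it get a buffer exchange. For those I will use 1× AMPure beads, flick to mix, elute in about 20 µl of water and requantify. I can then use up to 7.5 µl.

I should treat the cap as a precaution with slender support. Separate barcodes for a few eluate volumes and one bead-cleaned portion would show whether it matters in my hands.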